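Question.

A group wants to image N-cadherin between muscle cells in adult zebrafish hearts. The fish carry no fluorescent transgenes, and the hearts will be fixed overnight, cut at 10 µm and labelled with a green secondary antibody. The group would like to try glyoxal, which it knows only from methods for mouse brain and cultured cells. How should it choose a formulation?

Model answer. Overlap with a green reporter is the obvious concern with zebrafish, but these fish have none. More important is that all the available guidance comes from unlike specimens. A formulation's supporting ingredients may be useful in one tissue and harmful elsewhere, and copying it whole conceals which is which.

Those methods include acetic acid. In mouse heart, just 0.8% reduces N-cadherin signal-to-noise around sixfold. The cause is unknown, so fish heart may differ, but the group risks mistaking poor fixation for scarce protein.

It should begin as one would for mouse heart, with plain 3% glyoxal: 1.5 mL of 40% stock in 18.5 mL PBS, overnight at 4°C. Separate hearts should receive that fixative plus 0.8% acetic acid or 20% ethanol, with each pH recorded. Brief and overnight paraformaldehyde provide the controls. Peak-to-valley intensity across junctions should reveal any penalty, and an additive should be kept only if it improves on the plain solution.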